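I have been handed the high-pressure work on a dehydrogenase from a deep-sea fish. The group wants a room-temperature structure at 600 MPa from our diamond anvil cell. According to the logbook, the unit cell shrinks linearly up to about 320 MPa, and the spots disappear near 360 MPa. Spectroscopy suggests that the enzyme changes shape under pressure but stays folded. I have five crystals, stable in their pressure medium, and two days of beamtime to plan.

The first thing to schedule is a night at about 240 MPa. The loss at 360 MPa could mark a conformational transition, where steady compression is thought to leave a mixture of conformers that ruins lattice order. Switching cooperatively seems to take time. My instinct is to wait at the transition or at 600 MPa, but by then I may have no lattice left to equilibrate.

So I will take a fresh crystal to two-thirds of the failure pressure, safely within the linear range, and leave it for 12–16 hours. I will keep it even if its spots weaken. In the morning I will recheck the pressure, climb by 50 MPa every 5–10 minutes, and collect once pressure and cell dimensions settle. A break in the plot of volume against pressure would support a transition.

The holding pressure and step rate are guesses, and this approach rests on experience with a different protein. If the crystal fails, the next gets a longer wait or another holding pressure. If the new conformer cannot fit this packing, waiting probably won't help.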